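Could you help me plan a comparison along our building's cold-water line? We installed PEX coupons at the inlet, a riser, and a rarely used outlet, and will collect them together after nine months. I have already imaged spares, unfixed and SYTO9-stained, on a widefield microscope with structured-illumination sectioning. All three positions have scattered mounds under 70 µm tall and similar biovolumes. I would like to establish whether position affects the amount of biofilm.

Start by reslicing your existing stacks in XZ and YZ through the largest mounds. Look for bright caps over dark interiors, which projections conceal. Even low mounds may stain only superficially, so positions with severalfold different cell numbers can yield similar biovolumes.

At collection, proceed as follows.

1. Halve each coupon and reserve one half for imaging.
2. Give the other half about three minutes of sonication in filtered, dechlorinated water, then scrape and rinse it into the same tube.
3. Run flow cytometry with SYBR Green I for total cells, adding propidium iodide to a second aliquot for intact cells.
4. Obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from total ATP.
5. Multiply each concentration by the liquid volume and divide by the area scraped.

If counts and ATP separate the positions and the mounds appear hollow, rank positions by those assays and treat biovolume as a minimum. Images alone cannot establish whether darkness reflects poor dye entry, light loss, or cavities. If mounds stain throughout, biovolume remains useful.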